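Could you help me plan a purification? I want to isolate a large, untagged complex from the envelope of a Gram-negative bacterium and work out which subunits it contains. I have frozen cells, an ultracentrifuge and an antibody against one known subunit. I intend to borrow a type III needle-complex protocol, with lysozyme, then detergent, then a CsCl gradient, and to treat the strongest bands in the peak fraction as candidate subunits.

Identify those bands by mass spectrometry first, because the strongest may not belong to your complex. In at least one *Porphyromonas gingivalis* strain, that borrowed protocol yields mostly OmpA-like proteins, with PorK/N rings as minor components. The rings dominate when the cells are lysed first and the pelleted material is then digested and washed.

If your fraction is already mostly your complex, keep your protocol. If OmpA-like proteins swamp it, try the following on a small portion, since the benefit has not been shown for other complexes.

1. Lyse for 45 min on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% dodecyl maltoside (DDM), with protease inhibitors and Benzonase.
2. Clear the lysate at 10,000 × g for 25 min.
3. Centrifuge the supernatant at 142,000 × g for 40 min.
4. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, and save a sample. Digest with 0.5 mg/mL lysozyme for 15 min at 37 °C.
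5. Repeat the high-speed spin, keeping both pellet and supernatant.

Steps 4 and 5 matter most. Keep all their parts, because either the digestion or the warm wash could be what removes the contaminants.

Load equal proportions of both high-speed pellets and the last supernatant on one gel, and follow your subunit by immunoblot. If contaminants persist, try more digestion or another detergent. If your target is lost or clipped, try a cooler incubation or milder buffer.

For the gradient, one starting recipe is resuspension in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and 1% DDM, followed by 30% w/v CsCl at 214,200 × g for 17 h. Dilute fractions in that buffer with 0.5% DDM and pellet at 543,200 × g for 30 min.

Commit the remaining cells once the contaminants move into the supernatant and your target stays pelleted at full length.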